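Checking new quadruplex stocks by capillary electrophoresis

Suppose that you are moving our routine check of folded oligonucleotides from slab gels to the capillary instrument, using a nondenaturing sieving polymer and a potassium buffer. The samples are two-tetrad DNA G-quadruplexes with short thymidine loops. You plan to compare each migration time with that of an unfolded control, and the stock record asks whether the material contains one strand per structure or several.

Leave the strand number blank for any peak arriving with or just after the control until you have independent evidence. On cold native potassium slab gels, some thymidine-loop DNAs that are monomeric when dilute trail unfolded strands, as multimers do. Whether capillaries share this overlap is unsettled, so start as follows.

1. Inject a known monomer, to check how this instrument orders folded and unfolded DNA.
2. Heat and cool the sample at working concentration, at 0.2°C per minute, reading 295 nm. Hysteresis is a sign of multimers.
3. Take an imino NMR spectrum, because monomers show several peaks above 12.0 ppm and multimers lie mainly below 11.7 ppm.
4. Move the sample into D2O. A two-tetrad monomer's imino signals vanish at once, while several multimer signals last overnight.
5. Resolve mixtures by separate tenfold dilutions of DNA and potassium, since monomer peaks then gain share.
6. Note both concentrations for every test, because a concentrated NMR sample can contain multimers that a working solution largely lacks.

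Complete the record from the evidence closest to the stock's conditions.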